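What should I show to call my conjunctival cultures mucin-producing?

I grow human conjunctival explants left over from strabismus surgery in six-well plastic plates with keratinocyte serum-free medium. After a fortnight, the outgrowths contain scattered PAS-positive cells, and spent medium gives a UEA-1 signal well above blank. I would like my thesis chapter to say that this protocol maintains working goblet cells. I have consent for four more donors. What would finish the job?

Most people would add a MUC5AC immunostain and stop there. It will probably be positive, but leftover granules can account for both staining and release. Under your conditions, expect the transcript to collapse and full-size protein to nearly disappear.

Bank RNA and lysate from each new donor's dispase-separated epithelium before culturing anything. Then sample sister outgrowths on days 7 and 14, leaving out the explants.

Measure MUC5AC by RT-qPCR against CYC1, ATP5B, RPL13A and TOP1. Assuming efficiencies near 100%, report 2^−ΔΔCq with that donor's day 0 as calibrator. Believe a negative only when the references and fresh MUC5AC amplify.

Next, blot reduced lysate from a 3–8% Tris-acetate gel and quantify the smear at roughly 500 kDa and higher per microgram. Bands at 100–200 kDa can linger and should not reassure you. Run UEA-1 on both cells and medium, using equal collection times and normalizing to cell protein.

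Claim production only if message and full-size protein remain evident and, along with storage and secretion, hold between the two harvests. There are no validated thresholds, so judge declines against your sister-well scatter.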